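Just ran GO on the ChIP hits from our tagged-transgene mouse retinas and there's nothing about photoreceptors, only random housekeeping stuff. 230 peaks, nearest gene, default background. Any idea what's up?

My best bet is a weak ChIP, with those 230 peaks mostly being open, highly active promoters that turn up in almost any pulldown. That would give you housekeeping terms, and a good photoreceptor transcription factor ChIP usually yields thousands of peaks.

Look at the tracks over expected targets (Rho, Gnat1 and Pde6b for a rod factor), then check for your motif near summits and overlap with a tag ChIP from nontransgenic retina. Mostly promoter peaks, no motif and the same signal in the control would mean background. Input alone won't reveal this.

If the expected sites are convincingly enriched, suspect the analysis. Check that the peak threshold isn't too strict, and try GREAT, since nearest-gene assignment mishandles distant enhancers. Use retinal open chromatin as the background there, or retina-expressed genes for ordinary GO. A better background won't rescue bad peaks, though. If your transgene is a BAC, set aside peaks in its source interval before rerunning, unless they have a strong summit motif, since the extra copies can create false peaks despite controls. If the peaks overall are tag-specific and carry the motif, your protein may really bind housekeeping promoters.

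If it's background, confirm that the tagged protein is nuclear in photoreceptors and comes down on an IP western. Then repeat with four to six pooled retinas per replicate and nontransgenic littermates, adding 2 mM DSG for 30 minutes before formaldehyde if binding is indirect. Get clear qPCR enrichment before sequencing again, and try CUT&RUN on fresh retina if it stays weak.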